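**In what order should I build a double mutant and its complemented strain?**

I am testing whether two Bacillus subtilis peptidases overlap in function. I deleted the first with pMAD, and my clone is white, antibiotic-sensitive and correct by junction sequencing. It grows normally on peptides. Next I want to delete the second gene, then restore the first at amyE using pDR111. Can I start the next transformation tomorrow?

**Best answer**

Establish first that gene one has left the genome. During pMAD construction, even a single-copy target can end up at another locus, where neither junction sequencing nor vector markers reveal it. The evidence is only a brief observation, but an expressed copy could explain your normal growth and would undermine the double mutant.

Work in this order:

1. Purify several independent candidates. Confirm the deletion with primers outside the arms, and confirm backbone loss by PCR.
2. Most importantly, run a PCR with both primers inside the removed sequence, avoiding retained coding ends and anything shared with other peptidase genes. The parent must give a band, while water and the candidate must not. An unrelated locus must amplify from that same candidate DNA.
3. Restreak positives and retest fresh DNA, since mixed cultures and contamination also give bands. Discard persistent positives.
4. Delete gene two, then repeat these checks for both genes.
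5. Complement last, because the added gene will amplify with your internal primers. Check insert size, backbone absence and neighboring ldh, where pDR111 integration can remove about 250 base pairs.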